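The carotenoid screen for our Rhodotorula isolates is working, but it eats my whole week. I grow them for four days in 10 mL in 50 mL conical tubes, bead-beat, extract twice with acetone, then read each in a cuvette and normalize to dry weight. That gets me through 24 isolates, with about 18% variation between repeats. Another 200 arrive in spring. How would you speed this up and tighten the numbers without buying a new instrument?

I would move to deep-well plates, replace bead-beating with DMSO extraction, and normalize to OD600. Uneven cell breakage and weighing small pellets are probably your biggest sources of variation, as well as your slowest steps.

Grow 2.5 to 3 mL per well in square 24-well blocks with breathable seals at about 250 rpm, inoculating from precultures to OD 0.1. Keep the four days, and hold lighting constant, since both light and aeration affect carotenoids. If you can't shake blocks, use 5 mL in your current tubes, tilted with vented caps.

At harvest, resuspend thoroughly and read a diluted OD600. Pellet 1 mL, wash with water and drain well, because leftover water weakens extraction. Resuspend in 0.5 mL DMSO, heat at 55 °C for 15 minutes, add 0.5 mL acetone, mix and spin. The pellet should be nearly white. If it stays pink, extract again, saving bead-beating for stubborn isolates. Work in dim light and read promptly.

Read at 490 nm, subtracting 700 nm for haze. If you have a plate reader, use solvent-resistant plates, since acetone attacks polystyrene, and fill them just before reading. Otherwise, a glass semi-micro cuvette is fine. Washed pellets keep at minus 80 °C, so you can extract in batches.

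Before spring, run eight isolates ranging from pale to dark through both methods and check that the rankings agree. Extract three aliquots from each of three cultures for a couple of them. Scatter between aliquots points to extraction, while extra scatter between cultures points to inoculum or aeration. Around 10% is a reasonable target.

Then screen the 200 in duplicate on separate runs, with a reference isolate in each block. Confirm the best 20 by your dry weight method, because cell size and capsule bias OD. If you only want top producers, photograph spots on agar first and drop the palest half, keeping strongly yellow or orange ones as well as red.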